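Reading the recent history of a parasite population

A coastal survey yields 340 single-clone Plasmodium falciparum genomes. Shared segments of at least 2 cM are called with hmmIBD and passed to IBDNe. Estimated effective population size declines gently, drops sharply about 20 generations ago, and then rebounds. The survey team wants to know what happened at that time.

Possibly nothing happened. Even accurately called segments can produce this dip, partly through immediate relatives whose common ancestor lived under 1.5 generations ago. Removing those segments greatly reduces simulated dips, but real segment ages are unknown. A 4 cM cutoff retains them and degrades older estimates. Instead, divide each pair's total shared length by map length, prune relatives at several thresholds reaching sibling levels (0.25 to 0.5), and rerun. This proxy is unvalidated and laboratories report mixed results, so check it in matched simulations. Claim a bottleneck only with independent evidence.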